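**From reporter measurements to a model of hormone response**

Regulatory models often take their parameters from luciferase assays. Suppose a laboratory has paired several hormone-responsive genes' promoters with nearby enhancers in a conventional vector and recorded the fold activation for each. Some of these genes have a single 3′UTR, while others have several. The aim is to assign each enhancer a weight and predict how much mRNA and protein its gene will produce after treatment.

Using fold activation directly can wrongly assign zero weight to an active enhancer. Conventional vectors end in the SV40 late polyadenylation site, where processing is nearly complete. They therefore register transcriptional changes but overlook better cleavage at a weak site, which can be severalfold.

For each multi-UTR gene, retain the native promoter and measure four equimolar, normalized reporters. A and B carry the SV40 site, without and with the enhancer. C and D are the corresponding pair carrying only the proximal site, as roughly 100 base pairs including its upstream and downstream elements. Enter B/A as the transcription term and (D/B)/(C/A) as the processing term. Their product, D/C, is net output. Accept a processing gain once read-through falls while stability and the start site stay constant. Genome-wide support is weak, so never assume this term for untested genes.

Calibrate the model by perturbing each endogenous enhancer, with and without hormone, and measuring isoforms, total mRNA and protein. In the chromosome, transcripts that pass the proximal site can end at a distal one, so a reporter gain may chiefly predict shorter 3′UTRs.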